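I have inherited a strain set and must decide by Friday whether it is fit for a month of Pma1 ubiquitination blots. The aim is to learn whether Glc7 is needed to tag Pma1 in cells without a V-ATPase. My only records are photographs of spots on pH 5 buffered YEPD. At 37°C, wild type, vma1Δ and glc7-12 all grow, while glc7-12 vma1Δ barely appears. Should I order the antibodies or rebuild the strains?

Most people would start rebuilding, reasoning that a glc7-12 strain growing at 37°C must have reverted. But these plates are buffered to pH 5, which suppresses that allele. A growing single mutant beside a very sick double mutant is what correct strains should give, and new ones would probably look the same.

That expectation rests on limited evidence, so I will spot glc7-12 and wild type on buffered and plain YEPD at 25°C and 37°C. If the mutant fails only on warm, plain YEPD, and the vma1Δ strains struggle at pH 7.5, I will place the order. Growth on both warm plates would send me to check the genotype and incubator.

Can I still use pH 5 medium for the blots? Yes, because restored growth need not mean that every Glc7 function is restored. I will shift the double mutant and vma1Δ to 37°C in parallel for two hours, then compare Pma1 ubiquitination and surface levels. FM 4-64 uptake will tell me whether any surface retention merely reflects a general endocytosis block.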